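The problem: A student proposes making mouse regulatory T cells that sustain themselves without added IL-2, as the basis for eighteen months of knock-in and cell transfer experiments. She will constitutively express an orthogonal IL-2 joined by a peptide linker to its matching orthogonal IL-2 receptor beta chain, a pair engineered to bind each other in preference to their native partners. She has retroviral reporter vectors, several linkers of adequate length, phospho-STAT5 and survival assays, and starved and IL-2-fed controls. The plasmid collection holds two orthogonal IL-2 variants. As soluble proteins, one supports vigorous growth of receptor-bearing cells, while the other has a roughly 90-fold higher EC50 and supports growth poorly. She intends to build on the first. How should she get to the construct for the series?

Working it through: Her choice makes sense for a soluble cytokine, but I need to ask whether the ranking survives tethering. A ligand held within a few nanometres of its receptor can have an effective concentration approaching millimolar. That could easily swamp a 90-fold difference in EC50, provided the weakness lies in binding the beta chain. If it lies in recruiting the common gamma chain, the tether may not rescue it, and soluble growth cannot tell me which applies.

Could reach be the problem? Her linkers are long enough, so I can drop that. Could she mistake background survival for signalling? Her starved and fed controls should cover it.

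What else does the attached cytokine do? It is still an IL-2, presumably able to bind CD25, which I know is abundant on regulatory T cells. And the pair only prefers each other. The high local concentration that rescues weak binding could also amplify residual binding to native beta chains, on the same cell or a touching neighbour. The potent variant may retain more of that activity, although I have not been given its selectivity. A tightly engaged fusion might also drive its own internalization, provoke feedback inhibition or tie up gamma chain needed by other receptors.

So the strong variant's advantage may vanish while its liabilities remain. I think the weak one will probably work when tethered, and it could well be better, though I would not stake eighteen months on either untested. Both are already in the collection, so comparing them costs a few weeks.

I will have her build both variants across the same linkers in the retroviral vectors, then compare phospho-STAT5 and sustained survival of Foxp3-positive cells without IL-2 at matched reporter levels. Those cultures should include untransduced cells, whose response above the starved control would reveal signal leaking to neighbours. The knock-in gets whichever fusion sustains its own cells while leaving the bystanders starved, and if they tie, I would take the weaker variant.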